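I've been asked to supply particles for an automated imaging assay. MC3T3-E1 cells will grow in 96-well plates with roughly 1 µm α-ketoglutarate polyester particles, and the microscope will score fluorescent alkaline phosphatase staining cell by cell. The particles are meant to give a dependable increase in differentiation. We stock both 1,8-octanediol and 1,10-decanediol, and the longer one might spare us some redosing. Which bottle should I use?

I need the signal to go up before I worry about how long it lasts. In this line, octanediol particles raise alkaline phosphatase, while decanediol particles can sharply reduce it. That difference is in the cells' response, so reading it by microscope won't remove it. I could end up supplying an inhibitor as our stimulus.

It isn't established that octanediol would cost us release time anyway. Decanediol would qualify only if its size-matched particles equalled octanediol's for viability and function in our plates. I'll use the octanediol.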